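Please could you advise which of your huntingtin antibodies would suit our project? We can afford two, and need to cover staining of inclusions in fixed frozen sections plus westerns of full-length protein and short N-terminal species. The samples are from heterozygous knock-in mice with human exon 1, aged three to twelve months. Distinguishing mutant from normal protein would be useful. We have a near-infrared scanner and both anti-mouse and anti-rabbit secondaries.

I would buy mouse monoclonal EM48 (mEM48) for the sections and exon 1-sized fragments, and rabbit monoclonal EPR5526 for the other westerns. Both work with the secondaries you have.

EM48 was raised against human N-terminal huntingtin and preferentially stains aggregated mutant protein in sections. Start around 1:100 to 1:500 overnight, adding citrate retrieval if staining is weak. Use a mouse-on-mouse block and wild-type littermates to judge background. Depending on repeat length, three-month striatum may show only diffuse nuclear staining or nothing, so optimise on twelve-month animals.

EPR5526 recognises the N-terminal region of both normal and mutant huntingtin, so it covers full-length protein and longer fragments. Start around 1:2,000 overnight, with detection in the 800 nm channel. With a long expansion, you can distinguish the alleles by size: load 30 to 50 µg on a 3 to 8% Tris-acetate gel, run it long, and wet transfer overnight. The mutant is the upper band of the doublet near 350 kDa. Run fragments separately on a 4 to 12% gel, expecting polyglutamine to make them migrate above their predicted size.

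If mutant-selective full-length blots become the priority, replace EPR5526 with MW1, which strongly prefers expanded polyglutamine, although you lose the normal protein comparison. MW8 is a good alternative to EM48 if the exon 1 protein is your main interest, because it stains inclusions and, like 1B12 and 11G2, recognises that protein's C-terminus on blots. MAB2166 and D7F7 are good for full-length protein but bind too far downstream to detect the shortest fragments.

Soluble exon 1 protein is scarce in heterozygotes and declines as it aggregates, so look for it in your youngest mice. Start EM48 at 1:50, as it can reveal this fragment when antibodies such as 1C2 miss it, and use nitrocellulose, since PVDF can lose it. Detection varies between labs and apparent size depends on the gel, so check against wild-type and repeat-matched exon 1 lysates, and be prepared to immunoprecipitate first. For older animals, transfer the top of the gel too, since aggregates remain near the wells.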